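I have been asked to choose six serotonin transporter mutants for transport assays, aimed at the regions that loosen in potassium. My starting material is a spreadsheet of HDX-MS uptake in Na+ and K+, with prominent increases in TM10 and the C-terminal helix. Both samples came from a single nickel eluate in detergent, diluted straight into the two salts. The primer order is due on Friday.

My shortlist is only useful if potassium caused those increases. Dilution left imidazole in both samples, and in this transporter it can raise exchange in those very regions in K+ while barely affecting Na+. Subtraction would preserve that effect, and I could spend months mutating the wrong helix.

The primers can wait. I will dialyze protein into each salt, keep detergent and lipids constant, check ligand binding, and repeat the labeling. Location alone cannot prove an artifact, so any region whose increase survives removal stays eligible for mutation.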